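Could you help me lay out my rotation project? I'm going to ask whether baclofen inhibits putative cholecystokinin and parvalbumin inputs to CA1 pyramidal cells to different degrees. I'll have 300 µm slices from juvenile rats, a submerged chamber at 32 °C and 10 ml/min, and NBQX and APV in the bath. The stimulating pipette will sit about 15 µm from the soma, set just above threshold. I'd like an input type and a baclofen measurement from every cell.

Under your conditions, CB1-sensitive IPSCs drop by about 40% after 2 minutes of 1 µM WIN-55,212, then recover with roughly 5 minutes of plain washout. You can therefore sort the inputs at the start. Leaving WIN until last, as is customary, costs you the identity of any cell lost late.

Stimulate every 10 seconds, collect 5 minutes of baseline, and give that single pulse without extending it to a plateau. Judge the dip from averaged sweeps, with failures counted, against baseline windows of the same duration. Wash without a CB1 antagonist, and continue only when the amplitude holds at baseline. Discard cells that stay depressed.

Apply 10 µM baclofen for 5 minutes and measure the last portion, minutes 3–5. Change to 5 µM CGP-55845 for 5 minutes, checking for recovery to exclude rundown. For WIN-insensitive inputs, end with 5 minutes of 10 µM arecaidine but-2-ynyl ester tosylate. This M2 agonist should roughly halve the IPSC, supporting a parvalbumin identity.

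Residual WIN could slightly shift the size of the difference, so interleave some baclofen-first recordings, and then compare fractional inhibition between the two classes.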